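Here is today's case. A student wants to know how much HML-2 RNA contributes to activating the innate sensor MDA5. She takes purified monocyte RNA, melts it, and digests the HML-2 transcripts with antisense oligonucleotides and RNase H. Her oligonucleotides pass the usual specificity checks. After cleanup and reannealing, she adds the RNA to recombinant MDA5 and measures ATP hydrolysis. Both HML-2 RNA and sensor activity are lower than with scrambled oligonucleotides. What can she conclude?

Endogenous retrovirus promoters can respond to the very interferon and NF-κB signals that their RNA provokes. In living cells, silencing one family might therefore lower distant ones, and you would measure those before assigning credit. But look at where her digestion happened. The RNA was already purified, so nothing was being transcribed and no feedback could operate. She needs no extra survey of unrelated families. With her scrambled control, confirmed depletion and routine specificity checks, she can conclude that HML-2 RNA contributes to MDA5 activation in this preparation.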